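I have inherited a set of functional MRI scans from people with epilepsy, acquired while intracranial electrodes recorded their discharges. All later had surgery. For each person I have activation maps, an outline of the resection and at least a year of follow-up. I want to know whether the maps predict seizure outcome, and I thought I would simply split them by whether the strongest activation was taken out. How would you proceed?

Your "left behind" group would mix two different cases. When surgery misses every significant cluster, the outlook tends to be poor. When it misses the strongest but takes a weaker one, people often do well, possibly because electrode artefact had weakened the signal from the true focus.

Begin with positive clusters at z > 3.1 and cluster P < 0.01. Use only maps whose two leading cluster peaks, z1 and z2, satisfy 0.0813·z1 + 0.6135·(z1 − z2) > 1.

Next, set aside two kinds of map as indeterminate and tabulate each. In one, only a weaker cluster was resected. In the other, the main cluster overlaps the cavity but its peak lies up to 2 cm outside.

Now compare maps whose main peak was removed with maps where nothing significant was removed, applying Fisher's exact test to Engel I–II versus III–IV. Expect to predict failure better than success.

This rests on little evidence, and not all groups find the same. See for yourself by varying the threshold and by adding the indeterminate maps back in a secondary analysis.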